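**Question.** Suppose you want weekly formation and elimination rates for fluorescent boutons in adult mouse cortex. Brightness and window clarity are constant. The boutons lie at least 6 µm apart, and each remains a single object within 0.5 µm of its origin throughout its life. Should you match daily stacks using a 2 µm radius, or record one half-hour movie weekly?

**Model answer.** Fading could imitate elimination, but brightness and clarity are constant here.

Matching does treat each discrepancy as an event, which lets commonplace errors accumulate as discoveries. In viral sequencing from bloodmeals, for example, changes probably caused by oxidation get counted as genetic variants.

For that inflation to arise here, surviving boutons must fail to match. Developing puncta do fail, because even large ones move, split and merge within minutes. Their daily stacks yield only net density change, and tracking requires movies. These adult boutons, however, stay single, well inside the radius and far from their neighbours.

Choose daily matching, since half an hour would capture few events. Register the stacks, match within 2 µm, and report the week's appearances and disappearances relative to the starting count.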